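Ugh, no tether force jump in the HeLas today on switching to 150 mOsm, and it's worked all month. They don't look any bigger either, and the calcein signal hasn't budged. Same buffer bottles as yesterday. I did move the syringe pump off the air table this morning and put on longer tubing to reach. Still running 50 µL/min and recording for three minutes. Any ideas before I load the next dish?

The hypotonic buffer probably isn't reaching the cells before you stop recording. Three minutes at 50 µL/min is only 150 µL, which fills just 19 cm of 1 mm bore tubing. Unchanged size and calcein both fit with the cells never seeing the shock.

1. Measure the delay. With the outlet in a waste tube, time a dye front or air bubble through the line. Each 10 cm holds about 20 µL at 0.5 mm bore, 80 µL at 1 mm, or 200 µL at 1.6 mm.
2. Check the delivery by collecting for two minutes, which should give 100 mg. If it's short, look for a leaking fitting, trapped air, a kink or a pusher block that isn't touching the plunger. Confirm that the syringe diameter setting survived the move.
3. Prime with 150 mOsm buffer right up to the dish inlet, running to waste so that you don't shock the cells early. Keep the usual flow rate during recordings, since faster flow adds drag on the bead.

If the last dish is still mounted, simply keep pumping and watch for late swelling. You can also pipette the buffer straight in to confirm that the cells respond.

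For a lasting fix, use narrower tubing or put a valve with a waste line beside the stage.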